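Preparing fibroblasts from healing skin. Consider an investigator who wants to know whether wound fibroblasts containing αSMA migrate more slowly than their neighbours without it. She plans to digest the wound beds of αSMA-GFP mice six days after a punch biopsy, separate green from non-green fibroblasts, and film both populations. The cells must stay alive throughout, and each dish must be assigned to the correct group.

Two proportions determine whether fluorescence can define these groups. Purity is the share of GFP-positive cells that contain αSMA. Capture is the share of αSMA-positive cells that show GFP. Staining only the green cells measures the first and reveals nothing about the cells left behind.

The two can differ greatly. Early after infarction in the mouse heart, one αSMA-GFP line gives a mostly pure positive population but misses about four in five αSMA-positive cells. Close agreement comes by day 10. That pattern is established for heart, so agreement in skin should be treated as unknown.

Take an unsorted wound digest on the intended day, fix and permeabilise it, and co-stain for αSMA and a fibroblast marker, since vessel walls also contribute αSMA-positive cells. Among fibroblasts, calculate:

Purity = double-positive cells / all GFP-positive cells

Capture = double-positive cells / all αSMA-positive cells

The investigator should keep day 6 if both are high, and otherwise test a later day. She should then sort on the day that passes, staining spare non-green cells before calling their dish αSMA-negative.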